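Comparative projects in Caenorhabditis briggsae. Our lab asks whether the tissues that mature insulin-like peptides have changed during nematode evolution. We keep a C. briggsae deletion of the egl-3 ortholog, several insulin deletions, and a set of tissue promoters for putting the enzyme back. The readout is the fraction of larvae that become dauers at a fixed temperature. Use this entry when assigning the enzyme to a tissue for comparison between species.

A successful add-back cannot make that assignment alone. In C. elegans, convertases sometimes restore function from tissues with no detectable substrate, perhaps after release, and gut can equal or outperform neurons for dauer. For other traits only certain neurons work. The disagreement between labs is unexplained and the dauer evidence is slim, so test what happens in C. briggsae.

1. Work in a strain missing a redundant insulin. Losing the enzyme alone may show little, probably because opposing peptides fail together.

2. Build separate enzyme and substrate reporters, preserving genomic context, because their patterns need not coincide.

3. Supply the enzyme from the substrate's tissue, from every other native tissue, and from one that never expresses it. The last reveals action at a distance. Score siblings without the transgene as negatives, since no tissue is guaranteed to be inactive.

4. Report (M − T)/(M − B), with M the double mutant's dauer frequency, T the transgenic frequency and B the insulin mutant's frequency. This corrects for baseline. Measure expression too, or a stronger promoter could pass for an evolutionary change.

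5. Drive the insulin receptor from the same promoters in a receptor mutant. It stays in its cell, so it tests promoter specificity.

6. Delete the suspected substrates in any line that rescues remotely, to learn whether rescue depends on them. Assess cleavage by blotting tagged substrate with enzyme-null and uncleavable controls. Use both reducing and non-reducing gels, as reduction can hide a missed cut far from the tag. Processing outside cells is still only a proposed explanation.

7. Knock out the native gene one tissue at a time, and confirm with single-copy rescue. Never skip this step, because excess enzyme may work from places where it is normally dispensable. Claim a species difference only when these tests differ between the species.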